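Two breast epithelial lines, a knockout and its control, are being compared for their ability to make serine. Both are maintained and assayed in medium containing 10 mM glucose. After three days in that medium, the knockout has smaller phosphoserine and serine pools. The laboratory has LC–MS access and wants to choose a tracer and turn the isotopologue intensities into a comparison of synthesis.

Labeled serine arises when labeled 3-phosphoglycerate (3-PG) passes through phosphoserine with its three carbons intact. If p is the labeled fraction of 3-PG and f is the share of serine newly made from it, the serine M+3 fraction is approximately p × f. Therefore f is approximately the serine fraction divided by p, an estimate that is useful only when p is substantial.

That condition is hard to meet in galactose-grown cells, because galactose enters glycolysis slowly and glutamine contributes little to 3-PG. Such cultures call for a glucose spike lasting only minutes, so that their galactose-dependent defect survives.

These lines, however, show their defect in 10 mM glucose. Their own growth sugar gives a large p, and prolonged exposure cannot erase a phenotype that developed in it.

Ordinary tracing is therefore appropriate. Supply medium with 10 mM [U-¹³C₆]glucose replacing the unlabeled sugar, and sample replicates over several hours. After natural-abundance correction, divide M+3 by the sum of M+0 through M+3 for each metabolite. Lower serine labeling at matched p, alongside the smaller pools, supports reduced synthesis.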